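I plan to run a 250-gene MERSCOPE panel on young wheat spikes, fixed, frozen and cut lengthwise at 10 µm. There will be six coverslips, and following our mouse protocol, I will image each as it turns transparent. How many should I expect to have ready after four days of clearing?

Your plan makes every sample cross one threshold before its quality is measured. Such thresholds can exclude a whole class of real positives. Some HIV antibodies level off below 50% inhibition, so demanding 50% records them as inactive however much is added.

Wheat likewise stops short of transparency, probably because its walls remain. Expect none to qualify, even if all six are usable.

Visible sections can decode well, so change the criterion. Compare autofluorescence at identical settings before and after a 3–8 hour photobleach, ahead of hybridization. Give embedded sections one day in proteinase K at 47 °C, then one to four days without it at 37 °C. On the run day, bleach another 3 hours if background is still bright, then stain and load slides with distinct DAPI nuclei.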